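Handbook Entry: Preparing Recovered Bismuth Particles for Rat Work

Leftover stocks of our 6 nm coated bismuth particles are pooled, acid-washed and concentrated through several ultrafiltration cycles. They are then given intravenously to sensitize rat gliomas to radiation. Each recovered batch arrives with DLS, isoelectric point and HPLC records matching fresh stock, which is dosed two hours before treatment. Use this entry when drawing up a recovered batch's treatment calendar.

1. Leave the interval blank, because matching records can conceal a 1–2 nm increase that may slow kidney clearance.
2. Size fresh and recovered stock by Taylor dispersion, because DLS barely registers the loss of small particles.
3. Even if sizes agree, measure bismuth from both stocks in blood, tumor and normal brain at 1, 2, 4 and 24 hours and 7 days. Use the treatment dose and at least three rats each, since only animal measurements establish clearance.
4. Schedule irradiation for when tumor bismuth persists but blood and brain levels have subsided, to spare healthy tissue.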